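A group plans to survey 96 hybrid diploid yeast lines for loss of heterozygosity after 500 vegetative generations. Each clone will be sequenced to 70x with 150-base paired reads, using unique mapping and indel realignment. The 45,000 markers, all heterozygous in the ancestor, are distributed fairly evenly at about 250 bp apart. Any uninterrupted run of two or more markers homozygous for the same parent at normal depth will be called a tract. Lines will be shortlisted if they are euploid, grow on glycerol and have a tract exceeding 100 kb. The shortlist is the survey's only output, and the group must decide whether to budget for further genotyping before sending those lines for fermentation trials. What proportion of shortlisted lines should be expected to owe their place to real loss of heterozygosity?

We might first worry about the two-marker rule, because with 45,000 markers in each of 96 lines, some false tracts could appear. Neighboring markers can share a read pair or an alignment problem, so their errors need not be independent. But those tiny tracts don't put a line on the shortlist. A qualifying tract spans about 100,000 / 250 = 400 markers or more, all homozygous for the same parent.

Could we get that by sampling badly? At 70x we expect 70 / 2 = 35 reads per allele, so missing one allele even once is very unlikely, let alone hundreds of times running. Mapping bias is local, and these markers were heterozygous in the ancestor. Two bad calls flanking a huge gap could fake a long tract, but our fairly even spacing removes that route.

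What about a deletion or a missing chromosome? Either would halve the depth, and we require normal depth and euploidy. Chromosome loss followed by duplication of the remaining homolog would pass, but that is real loss of heterozygosity, just as a mitotic crossover or break-induced replication is. We aren't being asked to identify the mechanism.

We should also consider mixed samples. A substantial heterozygous subpopulation would restore the missing allele and hide a tract. Likewise, an occasional false heterozygous call would split a real one. Both would tend to cost us candidates rather than add false ones.

Finally, could real events be so rare that even a tiny error rate dominates? Long tracts are an ordinary result of mitotic recombination, and we have 96 × 500 = 48,000 generations in which to collect them. The glycerol test only removes lines and cannot create a tract.

We should expect essentially 100% of shortlisted lines to carry real loss of heterozygosity, and we can be very confident of that. We can send them to fermentation trials without budgeting for further genotyping.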